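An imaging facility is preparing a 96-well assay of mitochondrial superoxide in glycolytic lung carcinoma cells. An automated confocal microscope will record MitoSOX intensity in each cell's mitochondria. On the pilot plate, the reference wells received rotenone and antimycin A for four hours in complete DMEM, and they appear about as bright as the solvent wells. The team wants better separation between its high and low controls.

**1. Most people would first raise the dose or the laser power. Why might that disappoint?**

More light brightens both controls, and even high doses can leave glucose-fed glycolytic cells near baseline. Glucose probably protects them by providing ATP and NADPH. That limitation lies in the cells, so it affects microscopes as well as cytometers.

**2. How should the high control be prepared?**

Apply the inhibitors during glucose withdrawal, since the combination can give a strong signal that neither gives separately. Rinse the wells twice with warm PBS. Add 0.5 µM rotenone and 100 µM antimycin A in glucose-free DMEM with dialyzed serum and normal glutamine and cystine, also testing whether 1–10 µM antimycin suffices. Incubate for 4–6 hours, load 5 µM MitoSOX for 30 minutes without glucose, wash and image. Use less dye if nuclei stain.

**3. How can the team tell whether this suits its line?**

Reports are inconsistent, so the next plate should cross solvent or inhibitors with glucose present or absent. Score only viable cells, and shorten treatment if they die or detach.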